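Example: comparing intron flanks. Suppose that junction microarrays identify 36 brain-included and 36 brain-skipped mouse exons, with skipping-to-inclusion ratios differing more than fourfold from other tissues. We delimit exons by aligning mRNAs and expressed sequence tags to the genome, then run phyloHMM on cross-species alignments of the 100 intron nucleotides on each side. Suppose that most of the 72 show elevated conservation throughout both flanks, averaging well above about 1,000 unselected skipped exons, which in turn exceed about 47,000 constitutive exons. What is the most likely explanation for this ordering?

I picture one of these transcripts emerging from the polymerase. Over seconds to minutes, the spliceosome must recognise the exon or pass it by. A constitutive exon can usually rely on its splice sites and exonic enhancers, leaving most nearby intron sequence free to drift. A brain-regulated exon must get one answer in a neuron and another elsewhere, so its flanks carry sites for proteins such as NOVA, PTBP and RBFOX, often clustered and dependent on position. Mutations there disturb the switch and are selected against.

Could some of that apparent intron actually be read by a ribosome? An unannotated alternative splice site would hide a coding extension in the flank, and coding constraint would raise its conservation. To explain this result, though, most of the 72 exons would need long extensions on both sides, all missed by the transcript alignments. An occasional one is plausible, but it would usually give a one-sided block ending at the hidden splice site. That doesn't fit conservation throughout both flanks.

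I also wonder about spillover from the exon and its core splice signals, since phyloHMM smooths scores across neighbouring positions. But constitutive exons have those features too, and their influence should fade with distance, so they can't readily produce this ordering.

The unselected skipped exons are a mixture. Some are regulated and conserved, while others are recently evolved or skipped occasionally with little consequence, which should give an intermediate average.

I therefore think the likeliest explanation is purifying selection on intronic splicing regulatory sequence. Requiring a fourfold tissue difference enriches for functionally regulated exons, the unselected set dilutes them, and constitutive exons need the least flanking information. Both brain-included and brain-skipped exons need such control, although conservation alone doesn't identify the proteins responsible.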